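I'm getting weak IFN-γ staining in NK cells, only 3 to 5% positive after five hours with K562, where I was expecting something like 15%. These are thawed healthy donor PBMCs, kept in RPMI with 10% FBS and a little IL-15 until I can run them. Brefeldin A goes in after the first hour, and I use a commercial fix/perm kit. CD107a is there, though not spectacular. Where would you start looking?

I'd start with how long the cells sit in culture, and in how much IL-15. Thawed NK cells respond poorly for the first few hours, but they also fade over several days on minimal cytokine, and IFN-γ usually suffers more than CD107a. If the hold approaches a week, cells dividing in IL-15 may also be losing cytokine output, so even a thriving culture can respond weakly. With both readouts modest, cell condition is likelier than staining. Thaw the day before and rest overnight at 2 million/mL with a fixed IL-15 dose. Bear in mind that 3 to 5% is plausible for unprimed cells, and 15% is more typical after priming.

Next I'd look at the challenge. Use mycoplasma-free K562 in log phase, below about 800,000/mL and over 90% viable. Put 500,000 PBMCs with 100,000 to 250,000 targets in a round-bottom well, and spin at 100 g for a minute to bring them together. Your brefeldin timing is fine at 5 to 10 µg/mL, and adding monensin helps preserve the CD107a signal.

Detection comes third. Titrate the IFN-γ antibody, use a bright fluorochrome such as PE or APC, and keep perm buffer in both the stain and the washes, since saponin permeabilisation reverses. Gate live CD3-negative, CD56-positive cells without requiring CD16, because responders shed it.

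One experiment should separate these. Take two donors and compare your usual holding period with an overnight rest in either 1 or 10 ng/mL IL-15, staggering the thaws so everything is assayed together. Give each condition unstimulated, K562 and PMA/ionomycin wells (about 50 ng/mL and 1 µg/mL). PMA should make well over half of healthy NK cells IFN-γ-positive. If it is weak everywhere, including in T cells, suspect the staining or brefeldin. If only the overnight cells respond well to K562, shorten the hold, and if only the higher dose works, they needed priming. If PMA is strong but K562 is always weak, thaw new targets.

Should it stay low after that, try fresh PBMCs to see what freezing costs you. If you're studying baseline function, a reproducible 5% over a clean background is usable, and heavy priming could hide real differences.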